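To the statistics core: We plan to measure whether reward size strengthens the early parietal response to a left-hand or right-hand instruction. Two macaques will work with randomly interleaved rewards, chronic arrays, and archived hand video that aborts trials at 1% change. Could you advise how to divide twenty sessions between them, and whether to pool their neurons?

Electrode drift is the usual concern, but interleaving spreads it evenly over reward sizes. The allocation depends more on what your abort rule lets through. Whatever falls below a cutoff can still vary with condition, and replication only makes that bias more significant.

An eager monkey might twitch the instructed hand, especially for large rewards. Such tiny movements can probably generate transient hand tuning, so you could report that reward sharpens selection when it merely enlarges a twitch. Pooling would conceal whose twitch it was.

Start with a few sessions from each animal. On accepted trials, try to decode the instructed hand, and also the reward size, from cue and delay motion measured against a pre-cue reference. Use cross-validated linear discriminant analysis with a shuffled-label comparison, one monkey at a time. Then check whether early tuning appears in a monkey whose motion is uninformative, and give that animal enough sessions to support the claim without pooling. If both reveal the instruction, report the tuning as possibly movement-related, however many sessions you add.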